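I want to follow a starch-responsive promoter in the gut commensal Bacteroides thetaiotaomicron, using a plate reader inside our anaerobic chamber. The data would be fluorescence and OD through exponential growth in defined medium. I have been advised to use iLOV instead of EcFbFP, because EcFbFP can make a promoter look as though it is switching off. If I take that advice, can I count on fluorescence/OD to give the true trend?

Not by itself. Use iLOV, but check it against mRNA, because although it fluoresces without oxygen, its accuracy there is uncertain.

The advice rests on aerated E. coli in minimal medium with a strong plasmid T5 promoter. There, EcFbFP and PpFbFP show a continuous drop in fluorescence/OD during exponential growth. Changing to iLOV removes that drop on both glucose and glycerol, and it closely follows YFP over a wide span of inducer levels. In air, you would confirm your own construct against YFP or GFP, but neither can mature in your chamber.

Grow replicate cultures of the iLOV strain and nonexpressing cells anaerobically, with the medium and starch levels you intend to use. Read fluorescence at 450 nm excitation and 495 nm emission, divide by OD, and subtract the nonexpressing cells' ratio. At several points in exponential growth, sample the same cultures and measure the reporter transcript, for instance by RT-qPCR.

If fluorescence and transcript follow the same course, use iLOV for routine runs under those conditions. If they part ways, take the promoter's trend from the mRNA.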